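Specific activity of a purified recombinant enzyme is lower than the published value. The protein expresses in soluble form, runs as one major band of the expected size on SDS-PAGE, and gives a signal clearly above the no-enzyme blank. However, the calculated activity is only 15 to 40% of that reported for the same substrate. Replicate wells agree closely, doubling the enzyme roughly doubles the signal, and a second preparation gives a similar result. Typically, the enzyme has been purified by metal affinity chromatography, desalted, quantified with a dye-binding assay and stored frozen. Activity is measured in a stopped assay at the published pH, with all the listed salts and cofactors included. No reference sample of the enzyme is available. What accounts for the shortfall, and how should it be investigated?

The likeliest explanation is that the preparation contains less active enzyme than the protein assay implies, although these observations cannot single out one cause. Dye binding can be out twofold against BSA, and a clean band can include misfolded, oxidised or cofactor-deficient protein. Next come errors in product calibration and differences from the published conditions.

Check the cheap things first. Recalculate the units, including quench dilution and path length, and read a product standard curve in the complete stopped mixture. Remeasure protein by A280 with the calculated extinction coefficient, allowing for any absorbing cofactor. Then run a short time course at the published temperature with the usual and fivefold higher substrate. Proportionality to enzyme makes serious substrate depletion unlikely, but does not exclude a lag. A higher rate with more substrate could mean a subsaturating rate is being compared with a published Vmax.

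If the gap remains, assay a small fresh preparation before and after desalting and freezing. Loss on freezing calls for 10% glycerol and snap-frozen aliquots. Try preincubating with cofactor, reductant or any listed activator, since some enzymes activate slowly. To see whether yours does, allow 0, 30 and 120 minutes at assay temperature before adding substrate, alongside enzyme held equally long without the additive. Also try removing leached nickel with EDTA before restoring any required metal. Size exclusion will reveal and remove aggregates, while active-site titration, where possible, measures the functional fraction directly.

Finally, compare constructs and try cleaving the tag. If nothing changes and Km agrees, report the measured value with its methods, as severalfold differences between laboratories are common.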